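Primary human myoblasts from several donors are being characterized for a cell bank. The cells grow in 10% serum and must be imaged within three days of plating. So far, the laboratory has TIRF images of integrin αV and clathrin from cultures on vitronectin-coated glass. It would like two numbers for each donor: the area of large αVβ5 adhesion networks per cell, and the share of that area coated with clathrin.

The procedure follows from how a network comes to appear in an image.

First, it must assemble. Vitronectin binds αVβ5, yet in mouse C2C12 cells it gives focal adhesions after a day, small reticular adhesions after about four, and large networks after about ten. Fibrillar collagen I gives networks in one to three days, for unknown reasons. The deadline therefore favors collagen. Dilute acidic coatings cannot be assumed to substitute.

Second, the network must lie within TIRF's reach of 100–200 nm, so the fibrils must form a very thin layer.

1. With everything chilled, mix rat-tail collagen I (3–4 mg/mL), 10× DMEM and 10× reconstitution buffer at 8:1:1. Aim for 26 mM bicarbonate, 20 mM HEPES and pH 7.4.
2. Centrifuge for 3 minutes at 9,000 g and 4 °C, then spread thinly on cold glass.
3. Rest it on ice for 5 minutes and polymerize for 30 minutes at 37 °C in 5% CO₂.
4. Seed onto the wet coating and fix 48–72 hours later.

Third, the label must distinguish the network. Integrin also appears in focal adhesions, whereas stonin1 marks non-canonical ones. Define N as the area of interconnected structures with αV and stonin1 but without paxillin or vinculin, leaving out retraction fibers.

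Fourth, clathrin lattices are scattered through a largely uncoated network. If C is the clathrin-positive area inside N, coverage is C/N. Drawing the outline from clathrin would shrink N to C and force coverage toward 100%. Expect something nearer a fifth, although that figure is tentative.

Finally, test the assumptions. Matrigel should suppress networks while sparing coated pits, and β5 depletion should disperse stonin1. The coating preference comes from representative C2C12 images, so score the fraction of human cells with networks on both coatings at 24, 48 and 72 hours before comparing donors.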